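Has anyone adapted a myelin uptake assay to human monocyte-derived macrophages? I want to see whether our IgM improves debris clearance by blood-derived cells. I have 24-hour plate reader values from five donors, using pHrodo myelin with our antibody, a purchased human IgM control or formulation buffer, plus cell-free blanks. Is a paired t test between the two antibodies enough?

That test tells you whether the antibodies differ, which could happen because the purchased one inhibits clearance. Control IgM can do this in microglia. The evidence is limited to one laboratory's control product and may not extend to human macrophages, but your buffer wells let you find out.

Subtract the blanks, then work out three values per donor: yours/buffer, purchased/buffer and yours/purchased. For each, take natural logs and calculate exp(mean ± 2.776 × SD/√5), the 95% interval for five donors.

Read yours/buffer first. Its lower limit must exceed 1 before you write "improves clearance". Next, yours/purchased must also pass before you attribute the improvement to your particular antibody. Finally, purchased/buffer shows whether the control moved. Were it 0.8, an antibody with no effect would show an apparent 25% gain. If it is near 1, your planned comparison will give much the same answer.

Publish all three. If the purchased IgM does shift uptake, check for azide or a buffer mismatch, and try another nonbinding IgM.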